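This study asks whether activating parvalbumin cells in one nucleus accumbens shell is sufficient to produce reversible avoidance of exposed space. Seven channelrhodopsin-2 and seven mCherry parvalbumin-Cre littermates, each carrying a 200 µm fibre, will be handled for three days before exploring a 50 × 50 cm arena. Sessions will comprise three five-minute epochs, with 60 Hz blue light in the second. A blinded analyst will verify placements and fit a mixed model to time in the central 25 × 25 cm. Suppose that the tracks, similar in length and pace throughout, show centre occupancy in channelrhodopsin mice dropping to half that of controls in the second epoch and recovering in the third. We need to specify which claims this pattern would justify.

Let's follow the mouse through its fifteen minutes. It is tethered, enters an unfamiliar arena and begins to settle. At minute five, light comes on, bringing a possible visual cue and some tissue warming. Either could change its behaviour, as could habituation, but its mCherry littermate experiences all of these too. With matched light delivery, we have no good reason for them to produce a twofold group difference that appears with illumination and then disappears.

Could the mouse simply be moving differently? Unilateral striatal stimulation might cause slowing or turning that keeps it near the walls. To halve centre time, a motor disturbance would probably be conspicuous, yet distance and pace remain similar. We can inspect the existing tracks for circling, but the likelier reading is that the mouse moves normally and changes where it goes.

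Now we take the neuron's view. It receives 60 Hz stimulation for five minutes, during which channelrhodopsin partly desensitizes and its synapses depress. Parvalbumin cells are fast-spiking, so this rate is within their range, although they may not follow every pulse. To reverse our interpretation, the light would have to silence them for much of the epoch, which is unlikely with ordinary brief pulses. Missed spikes would only mean that we shouldn't equate the light frequency with the firing rate.

Provided the group-by-epoch interaction supports the pattern, we can claim that unilateral optogenetic activation of accumbens shell parvalbumin cells is sufficient to produce avoidance of the exposed centre, reversing within the following five minutes, without a gross change in locomotion. That answers the study's question. We can describe the effect as consistent with anxiety-like behaviour, but it doesn't show that these cells are necessary for normal avoidance, that they naturally fire this way, or that stimulation produces general anxiety or is itself aversive.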